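An antibody researcher would naturally expect a fragment that binds a purified receptor's outer face to stain cells carrying that receptor. Yet some of these fragments, called nanobodies, stain only when a particular drug is present. They can touch drug and receptor together, and drug left over from purification possibly favours their selection.

A biochemist meets something similar with gephyrin, a scaffold protein of synapses. Its clean three-subunit form, mixed in buffer with a shortened partner, gives no complex that survives a sizing column. Larger gephyrin assemblies or added brain lipids allow one, probably by favouring contact between gephyrin molecules.

In both cases, something outside the apparent pair helps it hold together, and the simpler test misses a real interaction.

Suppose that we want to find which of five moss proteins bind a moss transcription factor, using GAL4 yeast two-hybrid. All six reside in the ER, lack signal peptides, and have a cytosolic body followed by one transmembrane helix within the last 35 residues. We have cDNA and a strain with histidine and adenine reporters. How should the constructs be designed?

Nuclear reporters invite us to clone only the soluble bodies. But the membrane anchor, like the drug or lipid, may provide contacts or arrange the partners, and without it we could reject all five candidates wrongly. Unlike those additives, it cannot be supplied afterwards, so it must be encoded from the start.

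Tail-anchored plant ER proteins can interact selectively in this assay with their anchors intact, and lose the signal on deletion. How they reach the reporters is unknown. The evidence comes mainly from one family, so treat anchor dependence in moss as a suspicion to test.

Clone each protein through its native stop codon, with the GAL4 domain at the N-terminus, as both bait and prey. Alongside these primary constructs, make versions ending just before the helix. Score intact, singly truncated and doubly truncated pairs on both selections, including empty vectors and an unrelated tail-anchored ER protein to expose stickiness.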